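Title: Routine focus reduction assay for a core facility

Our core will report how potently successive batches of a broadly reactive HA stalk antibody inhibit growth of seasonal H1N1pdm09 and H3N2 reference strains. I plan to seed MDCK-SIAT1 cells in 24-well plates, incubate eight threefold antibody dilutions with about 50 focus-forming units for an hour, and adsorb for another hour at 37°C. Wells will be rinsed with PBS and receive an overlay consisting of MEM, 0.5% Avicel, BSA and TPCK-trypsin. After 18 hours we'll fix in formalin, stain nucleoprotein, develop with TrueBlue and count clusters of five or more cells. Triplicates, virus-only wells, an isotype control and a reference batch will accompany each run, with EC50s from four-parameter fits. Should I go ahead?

What this assay reports depends on where the antibody is during each stage of infection. It meets the inoculum for an hour and stays through adsorption, but the PBS rinse then removes the free antibody, and the overlay as listed contains none. For the next 18 hours, newly made HA and progeny virus encounter essentially no antibody.

That matters for a stalk binder. These antibodies generally allow attachment and block fusion in the endosome. Antibody already bound to incoming virions can travel in with them, so the rinse should not erase entry neutralisation. However, stalk antibodies can also hinder trypsin cleavage of new HA0, impede release, partly by obstructing neuraminidase, and neutralise progeny. Your design misses those effects, and any virion that escapes initially can form a full-sized focus. You could get reproducible curves that understate growth inhibition, by different amounts for H1N1 and H3N2. The reference batch would not expose this, because it undergoes the same washout.

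The other materials worry me less. MDCK-SIAT1 cells suit recent seasonal strains, BSA avoids the trypsin inhibition caused by serum, and Avicel should restrain distant spread over 18 hours if the plates are undisturbed. Nucleoprotein staining does not compete with the test antibody for its epitope, and about 50 foci should be resolvable in these wells.

The counting rule does interact with antibody exposure, though. Once antibody is present during spread, foci may shrink rather than vanish, so a five-cell cutoff could turn a modest size change into apparent complete inhibition.

I'd go ahead with two changes. Put antibody in the overlay at each well's inoculum concentration, including the isotype and reference wells, and fit the EC50 to total nucleoprotein-positive area, keeping counts as a secondary readout. I'm fairly confident that the current plan risks understating growth inhibition, though the size of the gap will depend on antibody and strain.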